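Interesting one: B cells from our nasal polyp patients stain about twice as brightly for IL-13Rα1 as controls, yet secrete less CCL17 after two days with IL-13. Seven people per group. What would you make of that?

My first thought is that these cells have been conditioned by chronic inflammation and respond less well despite carrying more receptor. IL-13Rα1 needs IL-4Rα to signal, and feedback through SOCS proteins can dampen the response. With seven per group, though, I'd plot individual donors and check treatment first, since systemic steroids can suppress CCL17 and dupilumab blocks the pathway.

Cell composition is the other strong candidate. Naive and memory B cells differ in receptor expression and responsiveness, and poorer survival over two days would also lower secretion. A few contaminating monocytes or dendritic cells can contribute substantial CCL17, so compare purity and live counts. Confirm the staining with Fc block and a second clone, because twofold on a dim marker can be background.

Some of the extra receptor could also be IL-13Rα1-LOR1a, a truncated isoform that stains like the full-length form and still triggers pSTAT6, but dampens later responses. Whether it is raised in polyp patients is unknown.

Next I'd run IL-13 at 0, 1, 10 and 100 ng/mL, with IL-4 at 10 ng/mL alongside. Stain for IL-4Rα, CD27 and IgD, and measure pSTAT6 at 15 minutes, CCL17 RNA at 24 hours and protein at 48 hours.

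Weak pSTAT6 points to limiting IL-4Rα or feedback, and recovery after an overnight rest would support conditioning. Normal pSTAT6 with low RNA suggests a downstream difference or that isoform, so check the same RNA for a higher truncated to full-length ratio by isoform-specific RT-qPCR. Normal RNA with low protein suggests survival or secretion. If CCL17 is near the detection limit, add CD40L to both groups, including a CD40L-only control.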